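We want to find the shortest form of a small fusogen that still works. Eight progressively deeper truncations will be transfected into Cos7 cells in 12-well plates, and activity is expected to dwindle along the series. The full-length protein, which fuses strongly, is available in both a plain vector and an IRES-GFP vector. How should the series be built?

Locating a boundary means distinguishing a little activity from none. That distinction is vulnerable to extras in a construct, which a vigorous protein may tolerate while a feeble one drops out of sight.

The deepest working truncations are the feeble proteins here. If they were missed, dispensable residues would be declared essential, and success with the full-length protein would give no warning.

A downstream IRES-GFP cassette can, for reasons unknown, make a weak untagged fusogen score as dead although the cells glow. Build all eight in the plain vector, untagged and alone on their transcripts. Run full-length and empty-vector controls, put a GFP plasmid in parallel wells, and score after staining nuclei and F-actin. Draw the boundary from this series, and leave tagging until those calls have been made.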